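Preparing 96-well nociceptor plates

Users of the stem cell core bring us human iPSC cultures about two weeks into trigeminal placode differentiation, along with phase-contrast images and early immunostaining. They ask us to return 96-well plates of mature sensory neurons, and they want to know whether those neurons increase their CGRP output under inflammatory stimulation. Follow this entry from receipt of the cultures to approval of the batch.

These cultures arise from an induction that produces both placodes and surrounding flat cells. The CGRP eventually measured comes from the neurons, but their ability to keep making it appears to depend on those neighbors. Purifying placodes by picking therefore yields non-peptidergic neurons, however promising the early staining was.

1. Coat the plates with Matrigel. Combined with forskolin, it reduces the apoptosis that occurs on polyornithine/laminin.
2. **Around day 15, harvest the complete culture with Accutase and keep every cell type.** This step largely decides the neurons' fate. Follow digestion under the microscope and pipette gently to single cells. An unpassaged dish retains the right fate but overgrows.
3. Suspend the cells in maturation medium containing N2, vitamin A-free B27, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin.
4. Calculate cells per well as 200,000 total cells/cm² multiplied by growth area. A 0.32 cm² well takes 64,000. That figure is extrapolated, so try densities on either side and compare overgrowth and evoked release.
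5. Maintain to day 55 of differentiation or beyond. Test any sorting or antimitotic first, because depleting flat cells may remove the fate signal.
6. Stain for CGRP with a neuronal marker. Expect around nine in ten neurons to be positive, although the well remains mixed. Lasting RUNX1 and RET without CGRP indicate the other fate.
7. Apply 10 µM capsaicin to check function. About half the neurons should respond.
8. Measure CGRP by ELISA after 24 hours of inflammatory soup and divide by vehicle release, expecting roughly three- to fivefold. Include 80 mM KCl for four hours as a positive control. Match forskolin throughout, because it drives release itself.
9. Give 10 µM sumatriptan one hour before and during stimulation to confirm that release can be suppressed.

Validation is sparse, so run these checks on each user's line. The procedure is not established for neural crest-derived dorsal root ganglion neurons.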